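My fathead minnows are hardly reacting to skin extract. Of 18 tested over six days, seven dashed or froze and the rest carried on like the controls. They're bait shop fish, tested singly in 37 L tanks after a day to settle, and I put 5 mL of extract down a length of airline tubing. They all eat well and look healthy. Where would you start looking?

I'd start with how much active extract reaches the fish, and first with the tubing. Standard airline holds roughly 12 to 18 mL per meter, so unless you're flushing it, much of a 5 mL dose may never leave the line. Push 5 mL of food coloring through in a spare tank, exactly as in a trial. Then try chasing it with 60 mL of tank water, with the outlet beside a gently running airstone. The color should spread through the tank within about a minute.

Next is the extract itself. Breeding males lose most of their alarm cells, and thin donors tend to have fewer, so pool skin from several well-fed females or nonbreeding fish. Homogenize it in chilled water, starting around 1 square centimeter per 10 to 20 mL, filter it, and use it promptly or freeze single doses. If your seven responders came early in the six days, suspect a batch going off in the fridge.

Third, the fish may be responding in ways you aren't counting. Lone fatheads can still be subdued after one day, and many respond by just slowing down or dropping lower, without dashing or freezing. Give them two or three days and a shelter, require normal swimming before starting, and compare time moving and shelter use for five to eight minutes before and after injection. If you have video, rescore the other eleven this way. Seven clear reactions in 18 suggests that you already have some effect.

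Once the dye test looks right, run about six fish each on fresh, strong extract, your current extract and water. If both extracts work, delivery was the problem, and if only the fresh one does, it was potency. If neither does, test groups of three, which settle better and let you score shoal tightening, counting each tank as one replicate. After that, I'd try fish from another source.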